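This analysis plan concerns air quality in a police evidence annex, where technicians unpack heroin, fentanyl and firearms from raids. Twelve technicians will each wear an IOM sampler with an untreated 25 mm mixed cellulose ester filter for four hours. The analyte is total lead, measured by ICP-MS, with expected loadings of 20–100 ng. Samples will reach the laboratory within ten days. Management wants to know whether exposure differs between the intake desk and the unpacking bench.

Filter surfaces need special attention when the analyte is nanogram heroin or fentanyl. Those molecules are lost from untreated filters while air flows, probably through degradation, and should be collected on silanized glass fibre. Here the measurement is total lead. An element cannot degrade, lead dust does not evaporate at room temperature, and ICP-MS counts it whatever compound it was in. The ordinary untreated filters are therefore appropriate, and the standard metals procedure will be followed.

1. Each pump will be set to 2 L/min with a representative sampler in line. Heads will be clipped in the breathing zone, and the work station and running time will be recorded.
2. Flow will be checked again afterwards. Samples whose flow has changed by more than 5% will be flagged and repeated.
3. At least three field blanks from the same filter lot will be handled alongside the samples, because stray lead matters at these loadings.
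4. Cassettes will be capped and transported at ambient temperature. Each filter, together with deposits wiped from inside its cassette, will be digested in trace-metal-grade nitric acid and made up to 10 mL. Blanks will include the same wipe.
5. Digests will be measured against acid-matched standards, with bismuth as the internal standard and lead isotopes 206, 207 and 208 summed. Reagent blanks and spiked filters will accompany every batch to check contamination and recovery.
6. Concentration in ng/m³ will be calculated as (sample ng/mL − mean field blank ng/mL) × 10 mL ÷ air volume in m³, nominally 0.48. Results below the quantitation limit will be identified as such.
7. The two stations will be compared on log-transformed concentrations, using a censored model if needed, and the ratio of geometric means will be reported with its 95% confidence interval.

No correction for degradation during sampling will be applied.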